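A marker earns its reputation among a limited set of cells and states, and may label others elsewhere. Antibody against CD4 is given to mice to remove helper T cells, yet it can itself slow a transplanted myeloma, probably because the tumor also bears CD4. Protective T cells may then appear useless. In yeast, Annexin V reveals membrane wounds by binding an exposed lipid, but normal division scars expose that lipid too. Counting every patch exaggerates injury unless a second stain identifies the scars. Both errors come from equating a label with an identity.

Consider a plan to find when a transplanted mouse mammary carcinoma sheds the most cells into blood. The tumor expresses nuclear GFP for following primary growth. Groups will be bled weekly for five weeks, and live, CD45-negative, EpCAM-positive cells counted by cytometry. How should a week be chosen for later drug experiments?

Here CD45 is equated with leukocytes, as CD4 was with T cells and the lipid with wounds. Because it governs rejection, any tumor cell bearing it goes uncounted. If that share changes as disease advances, the apparent peak could fall in the wrong week.

In patients, CD45-negative gates do discard real tumor cells, which possibly acquire the protein from leukocyte vesicles. In this model that is a suspicion, and GFP provides an independent test. Before scheduling, examine GFP-positive singlets for CD45 at early and late bleeds, with imaging. If genuine double-positive tumor cells appear, flag leukocytes with a mouse lineage cocktail and use CD45 only to subdivide EpCAM-positive cells. Lineage markers may be shared too, so retain lineage-positive, EpCAM-positive events for imaging and ideally copy-number profiling. Choose the week from the verified total.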